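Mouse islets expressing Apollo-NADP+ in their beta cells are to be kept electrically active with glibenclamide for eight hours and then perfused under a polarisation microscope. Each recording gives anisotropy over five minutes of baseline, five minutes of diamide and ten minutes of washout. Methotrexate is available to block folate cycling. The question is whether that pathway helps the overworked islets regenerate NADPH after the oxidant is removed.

Start from what the sensor sees. Anisotropy, r, falls as free NADP+ rises. Ignoring binding, NADP+ equals the total NADP pool minus NADPH, so both synthesis and reduction affect r.

Suppose stress enlarges the pool by an amount E, which folate cycling keeps reduced. Block that cycling late, and up to E stays oxidised after washout. Pyruvate cycling still reduces the rest, so the trace should finish lower at about the same pace.

Now supply methotrexate from the start. Prolonged exposure can also inhibit NAD kinase, which builds the pool. E approaches zero, and the deficit vanishes. Shortening the stress could also leave E small.

It follows that stress must last all eight hours, with methotrexate or vehicle added only for the last. The readout is the plateau shift, r(20 min) − r(5 min), from fits with a free endpoint. Report half-time separately, relative to each islet's own recovery.

Pool expansion is inferred, so measure NADP pools directly. Pilot the dose and timing in mouse islets, including unstressed and eight-hour methotrexate groups.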